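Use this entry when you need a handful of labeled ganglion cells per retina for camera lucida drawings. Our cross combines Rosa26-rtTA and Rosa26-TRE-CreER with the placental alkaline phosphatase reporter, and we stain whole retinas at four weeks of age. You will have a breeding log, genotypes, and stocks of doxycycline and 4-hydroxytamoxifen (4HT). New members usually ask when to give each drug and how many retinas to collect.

1. **Record the plug and begin doxycycline on embryonic day 3 (E3).** This step matters most. Left idle past about E5, the Tet promoter largely stops responding, probably through epigenetic silencing, and extra 4HT will not compensate. Stay within E2–E4, since exposure from conception permits untimed recombination.
2. **Try 1 mg/mL in water until the day after 4HT.** This keeps CreER available. Both concentration and window are provisional, so pilot them.
3. **Inject 4HT once, intraperitoneally, at E10–E12.** Vary only its dose so that differences are interpretable.
4. **Run two controls.** Doxycycline alone exposes background, which you reduce with less doxycycline or an E4 start. Doxycycline from conception plus 4HT confirms that the alleles work.
5. **Sort retinas into blank, sparse (1–50 cells) and denser.** Keep the regimen giving the most drawable retinas. Patches may reflect several recombination events.
6. **Divide the number needed by the usable fraction.** Collect at least that many across litters, because about a third may be blank anyway.
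7. **If everything is blank, check step 1 first.** A missed window defeats any titration.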